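Whatever I wrongly hold fixed in a model reappears as error in what I let vary. My reading on protein unfolding shows how invisible this can be.

Circular dichroism sees all of a protein's helices. If the fit permits only folded and unfolded states, stiffening one floppy helix can look like a large gain in overall stability. Separate transitions probably blend into one smooth curve, so the fit looks good while crediting a local change to the whole protein.

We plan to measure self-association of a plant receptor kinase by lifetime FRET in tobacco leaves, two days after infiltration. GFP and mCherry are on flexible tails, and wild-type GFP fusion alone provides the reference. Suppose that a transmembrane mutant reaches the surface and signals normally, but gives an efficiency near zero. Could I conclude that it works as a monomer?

This calculation also permits only one explanation for a change. By giving both proteins the same unquenched lifetime, I force any difference into association, as the two-state fit forces it into overall stability. If the mutant's donor started at 2.9 ns and were quenched to 2.5 ns, a wild-type reference of 2.5 ns would erase 14% FRET. I would be announcing a monomer that still associates.

So I couldn't conclude that yet. A substitution far from a flexibly linked GFP can move its lifetime that much in an otherwise normal receptor. The cause is unknown, and I can only suspect it in leaves. Each session, I'll infiltrate separate patches with each variant's donor alone and with donor plus acceptor, image the same compartment with the same settings, and refer each variant to its own amplitude-weighted baseline. If the baselines differ beyond replicate scatter, I'll verify the construct and record its emission spectrum.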